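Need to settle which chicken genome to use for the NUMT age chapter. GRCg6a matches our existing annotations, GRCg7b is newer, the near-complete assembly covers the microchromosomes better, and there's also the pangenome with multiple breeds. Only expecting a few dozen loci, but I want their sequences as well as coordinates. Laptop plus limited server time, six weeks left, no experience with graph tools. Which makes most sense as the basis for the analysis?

I'd use the near-complete assembly. With only a few dozen loci, missing several on the microchromosomes matters, and searching a chicken genome with one mitogenome is an easy laptop job. Your existing annotations needn't tie you to GRCg6a, because you can map 1 to 2 kb of flank from each locus back to it with minimap2.

Freeze the accession and version now, set aside any mitochondrial contig, and search with a doubled mitogenome using `-task blastn -evalue 1e-5`. Merge neighbouring fragments and extract the sequences with bedtools, keeping track of strand.

Then run the same search on GRCg7b and match loci by their flanks, which should take a day or two. This checks the sequences your ages depend on, since polishing can push a NUMT towards the mitochondrial sequence. Look at flank-anchored long reads for any locus that is much more similar to mtDNA in one assembly. The assemblies come from different birds, so presence or absence differences may be real.

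GRCg7b would be the better base if the chapter leans heavily on standard gene annotation, and GRCg6a only if its coordinates must match your other chapters. I'd skip the graph with six weeks left. If breed variation becomes interesting, you can BLAST the pangenome's individual assemblies as ordinary FASTA files.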